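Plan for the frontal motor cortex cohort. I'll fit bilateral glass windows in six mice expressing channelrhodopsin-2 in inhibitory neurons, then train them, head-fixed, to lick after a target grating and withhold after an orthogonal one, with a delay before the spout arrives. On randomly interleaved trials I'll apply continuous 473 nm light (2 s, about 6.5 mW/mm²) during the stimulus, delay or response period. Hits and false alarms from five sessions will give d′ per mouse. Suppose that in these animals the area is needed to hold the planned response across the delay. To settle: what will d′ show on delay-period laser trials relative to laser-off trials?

Channelrhodopsin-2 drives the inhibitory neurons, which suppress nearby pyramidal cells within milliseconds. Delay illumination therefore interrupts the persistent activity that holds the planned response. Bilateral coverage prevents the other hemisphere from restoring it.

Could the light alone impair performance? At this irradiance, 2 s should warm the surface by roughly a degree or less, with cooling between trials, which is a minor disturbance beside direct silencing. Visible scatter might distract a mouse slightly, but the grating has already been seen by the delay, and any distraction would add to the deficit. Neither effect would hide or reverse the loss of a plan that depends on this area.

Expected result: d′ will be clearly lower on delay-laser trials than on interleaved laser-off trials, approaching zero if silencing is thorough and covers most of the delay. Hit and false-alarm rates will converge, through fewer hits, more false alarms or both, depending on each animal's default response. Compare the paired d′ values across the six mice and report both rates alongside them.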